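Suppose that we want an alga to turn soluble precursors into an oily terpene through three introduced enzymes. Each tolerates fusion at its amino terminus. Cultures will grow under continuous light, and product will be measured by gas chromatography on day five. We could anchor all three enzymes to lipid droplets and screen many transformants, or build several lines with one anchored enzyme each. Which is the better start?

The familiar worry is that a fusion will cripple an enzyme, but each has a terminus known to tolerate one. Less obvious is that the first design multiplies the occupants of a space without enlarging it. When components rely on something scarce, adding more can reduce the number that function. Extra purified oxygenase, for instance, can slow the reaction in a cell extract, probably by tying up the partner proteins needed for complete complexes.

Here the scarce item would be droplet surface. Upstream enzymes could crowd out the one that gains most from being near oil, leaving every transformant mediocre and the benefit hidden. In yeast, several anchors can yield much less than the best one alone, although results vary between laboratories and the alga needs its own test.

Take the second route. Anchor the enzyme whose substrate most prefers oil, in both inward and cytosolic orientations, leaving the others free. Add a line with only the first enzyme anchored, facing the cytosol, and keep the unanchored parent. Combine only the successful fusions, and retain a combination only if it beats the best single fusion grown alongside it.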